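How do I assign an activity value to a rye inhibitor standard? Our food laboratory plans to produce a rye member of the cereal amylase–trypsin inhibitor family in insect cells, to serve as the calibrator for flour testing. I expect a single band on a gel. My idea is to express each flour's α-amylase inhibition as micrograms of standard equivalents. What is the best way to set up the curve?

The calibrator will be a single recombinant protein whose activity you are inferring from its family name. If it does not inhibit your amylase, the curve will be flat and no flour reading can be converted.

This is known with wheat relatives. Pichia SuperMan5 products 0.19, CM1 and CM3 fail to inhibit commercial amylase or trypsin, as does CM3 from 293T cells. For rye protein from insect cells, treat it as a risk to test on a small batch.

Put serial dilutions of fresh standard and native rye extract on one plate, together with matched buffer and a mock purification. A dose response from the standard, with clean controls, means you can keep the assay. No response from either preparation calls for checking the assay, enzyme source and extract.

If the extract alone inhibits, run circular dichroism. Little helix suggests misfolding, while a helical protein may simply lack an activity supplied by other components of the extract.

Use the recombinant calibrator if it inhibits dose-dependently and loses potency when deliberately damaged. Otherwise, calibrate with an active native preparation.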